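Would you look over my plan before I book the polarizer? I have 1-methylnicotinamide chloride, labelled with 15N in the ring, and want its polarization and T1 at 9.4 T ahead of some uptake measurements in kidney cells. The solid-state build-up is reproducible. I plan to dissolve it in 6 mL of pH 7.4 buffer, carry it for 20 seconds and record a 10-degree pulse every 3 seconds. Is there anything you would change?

Your plan is sound, and I would keep the neutral buffer.

The case that needs different handling is nicotinamide itself, labelled at its exposed ring nitrogen. It loses polarization within seconds at low field in neutral solution, possibly through proton exchange. Its lifetime improves far beyond its pKa, so it is moved in ordinary water at pH 12–13, without a protective additive or transfer magnet. D2O does not solve its neutral losses and makes T1 and polarization worse in base.

Your compound is methylated on that nitrogen, so it cannot take up a proton there, and it survives neutral transfer. Alkali would only add a neutralization step and a risk of degrading it. Proceed as follows.

1. Polarize your usual preparation to its plateau, and note the solid-state signal.
2. Tune the probe, calibrate the pulse and locate the resonance with a thermal standard of the same compound.
3. Dissolve in your 6 mL of pH 7.4 buffer, carry it over promptly and record the actual transit time.
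4. Start the pulse train immediately, and continue until the peak reaches the noise.
5. Fit the integrals to an exponential to obtain T1obs. Then use 1/T1 = 1/T1obs + ln(cos α)/TR. With α at 10 degrees and TR at 3 seconds, this subtracts about 0.0051 per second from the observed rate.
6. Acquire a fully relaxed thermal reference. Divide the first hyperpolarized integral by the reference integral, correcting for scan count, gain, flip angle and any concentration difference. Multiply that enhancement by the thermal polarization to obtain the polarization on arrival.

The evidence on these compounds is sparse and differs between laboratories, so check survival along your own route. Repeat the shot with ten extra seconds outside the magnet. A modest drop is what you should expect, and it would clear you to move on to the cells.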